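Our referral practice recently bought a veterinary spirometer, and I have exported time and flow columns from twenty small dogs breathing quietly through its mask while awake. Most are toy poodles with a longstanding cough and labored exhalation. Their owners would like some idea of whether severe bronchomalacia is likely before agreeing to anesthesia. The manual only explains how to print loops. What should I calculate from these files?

Use those columns to look for fast early emptying followed by a drawn-out period of low flow. In severe cases, that period can last around three quarters of expiration while contributing little volume. A loop squeezes it into one corner, so the expected scoop may never appear.

1. Pick five to ten steady breaths per dog. Confirm that zero flow reads zero, because drift adds up during slow exhalation.

2. Measure expiratory time, Te, up to the next sustained inspiration. Stopping at the first noisy zero crossing can remove the feature you need.

3. Graph flow against time, with a horizontal line at 25% of peak expiratory flow. Measure from the downward crossing after the peak to the end of expiration, and divide by Te. This low-flow fraction captures the tail directly and is small in healthy dogs.

4. Integrate flow and subtract the exhaled volume from tidal volume to get V(t). Graph it against time, looking for a steep, exponential-looking decline. Compute the area percentage, 100 × ∫V(t)dt / (tidal volume × Te). Uniform flow yields 50%, while early emptying yields less.

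5. Divide peak expiratory by peak inspiratory flow for supporting evidence. It tends to rise in affected dogs, probably through abdominal effort. The ratio of expiratory to inspiratory time is much less helpful.

6. Report each dog's medians, and tentatively flag a fraction over 0.14 or an area no greater than 31%. Examine borderline or conflicting traces, make sure the pattern recurs, and rule out mask leaks and resting pauses.

7. Print the loop as a supplement, since bronchitis may produce scooping.

The cutoffs have thin support, mostly from small, severely affected dogs. Their accuracy in milder disease, large breeds and other causes of cough is unknown, so compare your calls with blinded bronchoscopy. Tell owners that a normal recording cannot rule out collapse.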